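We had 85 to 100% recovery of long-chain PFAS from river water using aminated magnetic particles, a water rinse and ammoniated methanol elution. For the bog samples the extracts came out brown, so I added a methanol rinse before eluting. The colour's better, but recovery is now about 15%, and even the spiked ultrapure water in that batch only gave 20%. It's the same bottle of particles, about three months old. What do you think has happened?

Most likely the methanol rinse is washing your PFAS off, leaving only the remainder for the ammoniated methanol. The ultrapure spike failed too, so bog matrix can't be the main cause. Long-chain PFAS appear to be held on aminated particles partly by hydrophobic interaction, which methanol disrupts, and partly by charge, which only works while the amines are protonated. A methanol wash is routine on commercial weak anion exchange cartridges, but on magnetite coated with primary-secondary amine, organic solvent can elute long-chain PFAS without any base. Acetone and acetonitrile do this, so they aren't safe substitute rinses. Your coating may differ, so confirm it as below.

The next candidate is ammoniated methanol that has lost its ammonia, leaving the PFAS on the particles. Make it fresh on the day, at your usual strength or about 1% ammonium hydroxide. Aged particles come a distant third at three months, unless they've dried out, clumped or become slow to collect.

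One small run will separate these. Spike ultrapure water in duplicate, process it with and without the methanol rinse using fresh eluent, and analyse the supernatant, each rinse and the eluate. For this test, add labelled standards to the collected fractions so they can't hide losses. If you kept the original rinses, inject those first, as they may hold most of your missing PFAS. PFAS in the methanol rinse confirms the diagnosis, while PFAS in the supernatant means poor capture, so check the pH and try new particles. If both versions now work, the old eluent was to blame. If the PFAS turn up nowhere, check the spiking solution directly.

For the bog samples, go back to the water rinse, or use 25 mM acetate buffer at pH 4 to keep the amines charged. You can test 10 to 20% methanol in that buffer, checking the rinse for PFAS, though it may remove little colour. I'd deal with the colour after elution, using about 10 mg of graphitised carbon per extract and brief contact, since the longest chains also stick to carbon.

For real samples, add labelled standards before extraction and include a spiked bog sample, because humics may still compete for the amine sites once the rinse is fixed. If only that sample stays low, halve the sample volume or double the particles (recheck recovery, as extra sorbent can lower it), and fall back on weak anion exchange cartridges with carbon cleanup.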